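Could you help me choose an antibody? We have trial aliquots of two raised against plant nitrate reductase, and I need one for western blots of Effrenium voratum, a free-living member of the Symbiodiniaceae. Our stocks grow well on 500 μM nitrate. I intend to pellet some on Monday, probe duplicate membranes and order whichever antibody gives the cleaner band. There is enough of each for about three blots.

Change the test material first, or you may reject two good antibodies. Symbiodiniaceae growing steadily on nitrate can assimilate it while carrying too little nitrate reductase to detect. The protein builds up when starved cells meet nitrate again.

Save a stock pellet, then move three exponential cultures into nitrogen-free medium for four days. Sample each and split it among 500 μM nitrate without ammonium, 500 μM ammonium, and no nitrogen. Illuminate at about 150 μmol photons/m²/s, harvest at three and six hours, and extract promptly. These timings come from related genera, so use your first blot to check for a low baseline and a repeatable rise.

Give both antibodies identical extracts, with purified plant enzyme alongside. Choose the one that shows a clean, nitrate-induced band near 110 kDa relative to cytochrome f. A blank plant standard calls for troubleshooting the blot. If only the algal lanes are blank, examine induction and extraction as well as antibody recognition. Confirm the band by peptide competition or mass spectrometry before ordering.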